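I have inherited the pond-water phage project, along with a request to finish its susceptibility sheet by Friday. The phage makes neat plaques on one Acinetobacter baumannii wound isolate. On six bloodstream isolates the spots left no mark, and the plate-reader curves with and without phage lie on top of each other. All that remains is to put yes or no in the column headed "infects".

I can't write no yet. Neither assay counted progeny, and A. baumannii can support a phage in broth while lawns and curves look unaffected. I need to see whether the phage outruns dilution. I'll seed each isolate's broth with about 10^4 PFU/ml, transfer 1:100 after days one and two, and titre the day-three filtrate on the wound isolate, where plaques are visible. Leftover input would be about 1 PFU/ml, too little to detect. Abundant plaques would mean replication, provided my phage-only and bacteria-only tubes end up blank. A wound-isolate culture will be my positive control.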